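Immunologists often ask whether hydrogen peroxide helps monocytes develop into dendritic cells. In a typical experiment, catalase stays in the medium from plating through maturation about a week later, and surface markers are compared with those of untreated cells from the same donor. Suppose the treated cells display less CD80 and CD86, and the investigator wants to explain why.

**1. Does this show that the cells lacked oxidants?**

No. That inference assumes constant production. Over days, cells appear to make more oxidants, so their internal signal can increase even as extracellular peroxide declines.

**2. What should be measured?**

Measure both compartments in each culture, early and late. Amplex UltraRed with peroxidase checks peroxide removal from the medium, while CellROX reports intracellular oxidants without identifying them. Correct each arm's median fluorescence for its own unstained background, then take the treated-to-untreated ratio per donor. Expect brighter treated cells, but verify this, because the evidence is narrow and may not extend to short exposures or other cell types.

**3. How can the direction responsible for the phenotype be identified?**

Suppress intracellular oxidants and see whether catalase's effect disappears. Add vehicle, DPI or MitoQ to both treated and untreated cultures, titrating from 10 µM DPI and 20 nM MitoQ to reduce fluorescence while keeping cells alive. Restored markers point to excess intracellular oxidant. An effect that imitates or strengthens that of catalase points to a shortage.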